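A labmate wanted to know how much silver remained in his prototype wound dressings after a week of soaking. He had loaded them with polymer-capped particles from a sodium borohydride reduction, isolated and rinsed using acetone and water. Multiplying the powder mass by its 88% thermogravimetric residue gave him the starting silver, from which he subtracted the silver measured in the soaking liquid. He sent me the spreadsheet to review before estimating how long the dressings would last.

Taking the burn-off residue as metal is customary, but it assumes that everything else leaves the pan. This preparation generates sodium borate, which acetone can deposit with the particles through rinse after rinse, and heating merely dries it. His starting silver is therefore the highest it could be.

Borate may amount to roughly a fifth of such a powder's crystals, putting the real loading about a sixth below the calculated one. Support for that magnitude is scant, and his batch could differ. The subtraction then makes matters worse, because all the silver that was never added gets counted as still in the dressing. An exhausted dressing could appear to have a reserve.

I advised him to weigh some leftover powder, digest it in nitric acid, and determine its silver fraction by atomic absorption. A value under 88% would warrant testing for sodium and boron. He should then recalculate the remaining silver as powder mass times assayed fraction, minus silver released, before making any claim about service life.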